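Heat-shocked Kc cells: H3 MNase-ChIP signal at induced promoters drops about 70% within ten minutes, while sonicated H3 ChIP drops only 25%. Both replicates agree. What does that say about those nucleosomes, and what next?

Most likely many of those nucleosomes remain but have become MNase-sensitive, through unwrapping or remodelling, with a smaller fraction evicted. The gap isn't a direct measure of that fraction, though, because sonicated fragments include neighbouring nucleosomes and can understate local loss.

Next, run H3 ChIP across a four-point MNase titration, with and without heat shock, using spike-in chromatin and retaining fragments down to 50 bp. Even very light digestion cuts fragile nucleosomes internally, so mononucleosome or all-size profiles can look depleted at every dose. Plot fragments under 140 bp separately, normalised to their own total. A promoter peak in the lightest digest that fades with heavier digestion indicates fragile particles, which H2B ChIP can test for dimer loss. Loss from both size classes at every dose favours eviction, provided short fragments are well covered.

Check the post-digestion pellet too, since active chromatin can be poorly soluble. If you have paired-end data, start by replotting it by fragment length.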